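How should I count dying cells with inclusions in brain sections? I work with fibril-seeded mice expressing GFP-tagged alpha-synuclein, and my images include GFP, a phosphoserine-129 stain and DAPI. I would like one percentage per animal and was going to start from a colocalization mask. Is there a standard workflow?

Build the mask from GFP alone, selecting bright, compact or flame-shaped bodies against thresholds from unseeded transgenic animals. Score nuclear condensation and phosphoserine-129 afterwards. A few inclusions lack the phospho-signal, and they often belong to pyknotic cells, so demanding colocalization underestimates death. Check how much by tabulating positives and negatives separately.

Your percentage is 100 times pyknotic inclusion-bearing cells over all inclusion-bearing cells. Add GFAP and NeuN stains and break it down by cell type, because astrocytes can dominate late samples and far outlive neurons with inclusions.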